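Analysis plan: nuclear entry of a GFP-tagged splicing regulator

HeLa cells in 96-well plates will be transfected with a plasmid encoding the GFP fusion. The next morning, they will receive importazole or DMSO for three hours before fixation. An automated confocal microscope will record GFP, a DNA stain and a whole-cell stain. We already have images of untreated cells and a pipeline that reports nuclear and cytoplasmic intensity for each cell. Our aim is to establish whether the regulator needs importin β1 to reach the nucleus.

First, add wells expressing a non-nuclear GFP fusion from the same promoter, and give both constructs drug and vehicle. Free GFP is unsuitable because it diffuses into nuclei. This control matters because importazole can lower the abundance of transiently expressed proteins within three hours. Dimmer nuclei alone could therefore overstate an import defect, and the cytoplasm may dim even while import is blocked.

Second, image all wells with identical, unsaturated settings. Inspect the masks for spillover between compartments, and subtract autofluorescence measured in untransfected wells. Avoid selecting cells of matched brightness, which would conceal a general decline.

Third, calculate mean nuclear intensity, N, and mean cytoplasmic intensity, C, for each construct and treatment. The control's nuclear signal provides the background reference, and its cytoplasmic change estimates the general decline.

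Fourth, calculate the following within each of at least three independent transfections:

R = (N_drug / N_vehicle) / (C_drug / C_vehicle)

A uniform fall in abundance cancels in this ratio. We will infer impaired import only if the regulator's nuclear loss exceeds the general decline, R is reproducibly below one, and the control shows no similar nuclear loss. Equal proportional dimming will suggest reduced abundance alone. We will not interpret R when nuclear signal is near background.

Fifth, blot whole lysates from matching drug and vehicle wells for both constructs. Evidence for the decline comes from a few related proteins in one cell line, and laboratories report mixed results, so it may be absent here. The drug could also alter the turnover of either fusion, making the control a poor guide to the regulator. If total protein falls sharply, we will assess viability and reduce the dose or exposure.

Finally, we will seek support for a positive result by co-immunoprecipitating importin β1 and imaging mutants that bind it poorly.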